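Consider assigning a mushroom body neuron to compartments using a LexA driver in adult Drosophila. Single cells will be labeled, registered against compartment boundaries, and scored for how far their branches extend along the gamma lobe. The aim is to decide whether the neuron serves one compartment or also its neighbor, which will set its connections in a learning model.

Ordinarily one averages many cells and accepts their common boundary, but averaging cannot remove an error they all share. Write measured extent as m = t × f + e, where t is true extent, f is the fraction displayed by this line and reporter, and e is random error. More cells shrink the average error while leaving t and f inseparable.

Fan-shaped body arbors are partial in at least one split-GAL4 line, reportedly in types that look whole elsewhere. For LexA in the mushroom body, that is only grounds to test whether f is below one.

A known type supplies t. Measure its single-cell extent relative to its established territory in your line and an unrelated one, with the same reporter and several brains each. A shortfall warns that your target may be underestimated. Since f could differ between types, even a normal result leaves the target to be confirmed with another driver or, if none exists, electron microscopy.

Until then, report a putative assignment with the line and cell count, model both one and two compartments, and retain the predictions that agree.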